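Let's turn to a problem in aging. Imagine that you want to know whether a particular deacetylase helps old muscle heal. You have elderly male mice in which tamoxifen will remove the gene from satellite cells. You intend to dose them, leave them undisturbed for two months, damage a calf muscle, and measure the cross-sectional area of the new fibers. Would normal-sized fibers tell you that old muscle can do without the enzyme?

Notice the word "undisturbed." Most of those satellite cells will spend the two months quiescent, and you are counting on that wait to clear the enzyme. Yet CaMKII can be found in quiescent satellite cells three months after tamoxifen. Should your deacetylase behave similarly, normal fibers could come from cells that still had it when they needed it.

So begin with a small group. Give tamoxifen, injure one leg and let it regenerate. Sort satellite cells separately from the two legs, do the same for controls, and measure both recombination and protein. Use the cells straight from the sorter, because you want to know what they contained inside the animal. If recombination is weak or the sort is dirty, put that right before interpreting anything.

This comparison decides the design. If the enzyme is already missing from the uninjured side, and you don't need it depleted in fibers, one injury will do. If it remains despite good recombination and falls only on the repaired side, your first option is to injure twice.

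Here is a schedule for young mice that you would have to adapt. Inject tamoxifen intraperitoneally for six days running at four weeks of age, then weekly to twelve weeks. At that point, put 3 µl of 10 µM cardiotoxin into each of ten gastrocnemius sites. Wait eight weeks. In a separate cohort, blot satellite cells to confirm protein loss, and check fiber size and Pax7-positive cell counts for damage left by the first round. Reinjure the same muscle in the rest and measure fiber area 14 days later. Treat Cre-negative floxed littermates and Cre-only mice identically.

By then, fusion has put knockout nuclei into fibers too, so smaller fibers won't locate the defect in satellite cells alone.

For your old males, then, run the two-leg comparison first, and pilot two injuries against one if the enzyme disappears only after repair.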